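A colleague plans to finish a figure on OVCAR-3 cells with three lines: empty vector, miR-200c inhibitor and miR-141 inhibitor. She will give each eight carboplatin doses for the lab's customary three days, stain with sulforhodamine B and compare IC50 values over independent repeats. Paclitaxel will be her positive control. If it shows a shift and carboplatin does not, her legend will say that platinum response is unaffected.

The controls and repeats are sound, but the exposure is too short to support that legend. Inhibiting either microRNA makes OVCAR-3 over ten times more resistant to carboplatin at 120 hours, although nothing is apparent at 72. Her positive control would give false reassurance, because paclitaxel resistance does appear within three days.

The essential revision is a matching set of plates left in carboplatin for 120 hours. She should include lower doses, make sure untreated cells grow throughout, and fix a spare plate at dosing. At each duration, she should normalize each line to its own untreated wells and report IC50(inhibitor)/IC50(vector) with the time and a confidence interval.

She should also compute GR = 2^[log(T/T0)/log(U/T0)] − 1, using treated, untreated and dosing-day signals for T, U and T0. A late separation that survives this correction should be reported as resistance at 120 hours, whereas one that disappears suggests unequal growth. The plan can go ahead once the five-day plates are added.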